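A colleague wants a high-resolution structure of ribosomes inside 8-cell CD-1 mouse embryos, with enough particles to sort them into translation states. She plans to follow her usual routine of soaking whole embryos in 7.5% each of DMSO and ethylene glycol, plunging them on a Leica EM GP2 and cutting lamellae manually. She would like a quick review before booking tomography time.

Dissociate the embryos, freeze the blastomeres in 2.33% of each cryoprotectant and automate the milling. Sorting states takes many particles, and her routine produces fewer lamellae per embryo, with weaker contrast. She should also leave the 7.5% medium behind: these cells vitrify reliably at about a third of that, and good ice would give no warning of the excess.

Once the zona is off, she should apply 0.5% trypsin with 1 mM EDTA for at most 2 minutes at 37°C, rinse in 4% BSA with 0.5 mM EDTA, and free the cells with a 50 µm pipette. Two 3-minute KSOM baths follow, at 1.75% and then 2.33% each. The first alone leaves vitrification incomplete. Cells should lie apart on 200-mesh gold R2/2 grids, be blotted for 6 seconds and be frozen within about 10 minutes of starting dissociation.

The resolution benefit is known for cytoplasmic lattices, so she should check her early ribosome averages before promising a figure. Reduced cryoprotectant plausibly improves the images, but instruments and milling could be largely responsible. The extra lamellae justify switching regardless, and she should book the time for blastomeres.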